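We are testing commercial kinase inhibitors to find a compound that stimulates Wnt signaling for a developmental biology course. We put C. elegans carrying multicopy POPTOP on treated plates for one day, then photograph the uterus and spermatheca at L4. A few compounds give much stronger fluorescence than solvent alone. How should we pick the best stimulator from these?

Choose by what happens to POP-1 and cell fate, because your brightest compound could be blocking the pathway. In the L4 somatic gonad, extra nuclear POP-1 can accompany higher POPTOP. Loss of LIT-1, a kinase that promotes signaling through POP-1 export, lifts fluorescence roughly two- to threefold, and a drug might mimic that.

1. Check the direction in your setup, since not every lab sees this and the evidence is genetic. Include sys-1 RNAi, which should dim the signal, and a temperature-sensitive lit-1 mutant shifted for the last day.
2. Normalize background-subtracted intensities to matched solvent controls, and label hits simply as brighteners.
3. Image gonadal GFP::POP-1 and LIT-1::GFP under each treatment. Nuclear POP-1 accumulation warns of failed export.
4. Count seam cells after a tolerated exposure beginning in the mothers. A drop from 16 per side, together with excess nuclear POP-1, suggests weaker signaling.

Favor compounds that lower nuclear POP-1 and produce extra seam cells, remembering that the seam speaks only indirectly for the gonad. Leave those supported by fluorescence alone unclassified.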